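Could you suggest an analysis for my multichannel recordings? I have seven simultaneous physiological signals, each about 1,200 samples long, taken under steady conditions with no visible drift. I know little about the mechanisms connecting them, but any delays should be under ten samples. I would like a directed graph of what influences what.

Signals with unknown mechanisms may be coupled nonlinearly, and a couple of such links can fill a linear analysis with false edges, even between unrelated channels. Those edges can survive surrogate tests, so build two graphs.

Start with partial directed coherence (PDC) from an autoregressive fit, with order set by the Bayesian information criterion and at least 100 phase-randomised surrogates.

Then run partial mutual information on mixed embedding (PMIME) out to lag ten. It accumulates the lagged variables most informative about each target's future, using nearest-neighbour conditional mutual information, until gains become insignificant. Channels with selected lags count as drivers.

If PDC gives a much fuller, conflicting graph, doubt all of it and favour PMIME. The exception is frequency-specific coupling, where PMIME itself struggles. There, use PDC if the coupling is linear, and otherwise leave the question open.

Experience elsewhere is mixed, so try both on about 100 simulations each of known linear, quadratic and band-limited networks matching your length and spectra. False-edge rates should not appreciably exceed your significance level.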